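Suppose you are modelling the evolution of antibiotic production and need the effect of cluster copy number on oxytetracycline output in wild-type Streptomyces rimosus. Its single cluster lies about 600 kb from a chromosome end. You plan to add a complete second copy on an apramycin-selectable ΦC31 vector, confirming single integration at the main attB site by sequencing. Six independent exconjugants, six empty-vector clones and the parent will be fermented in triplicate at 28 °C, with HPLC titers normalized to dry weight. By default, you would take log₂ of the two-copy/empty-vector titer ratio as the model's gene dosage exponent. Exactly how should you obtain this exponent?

We start with titer proportional to dosage raised to an exponent b. Taking log₂ of the ratio gives b provided that the vector is otherwise neutral, the added cluster is intact, and adding it really doubles the effective dosage.

The empty-vector clones account for the backbone, apramycin selection and disruption of attB. Sequencing excludes multiple integration, and dry weight accounts for biomass differences. Streptomyces chromosome ends are prone to deletion and amplification, but six independent exconjugants should expose sporadic rearrangements as outliers.

That leaves us assuming that the two copies are equivalent. The native cluster sits in an arm of a linear chromosome, whereas the main ΦC31 site lies in the central core. Core loci are more abundant during replication, and the regions differ in folding and transcriptional activity. Some labs find that moving a cluster changes its output, while others see little difference. Suppose the attB copy alone gave three times the native output and the copies simply added. We would see a fourfold increase and report an exponent of two, although the true response was linear. A weak attB copy would instead mimic diminishing returns. All six exconjugants share the site, so their agreement could not reveal either error.

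We can separate position from dosage by measuring the attB copy alone. Let us call the normalized titers N for the native copy with empty vector, A for the attB copy alone, and T for both. If effective doses add under our power law, then T^(1/b) = N^(1/b) + A^(1/b). This reduces to the default when A equals N. If T does not exceed both single-copy titers, no positive exponent fits.

As planned, we run a real risk of building a position effect into the model as a dosage effect. We should therefore delete the native cluster precisely in several exconjugants, ferment them alongside the other strains, and solve that equation for b, bootstrapping over independent clones for its interval.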